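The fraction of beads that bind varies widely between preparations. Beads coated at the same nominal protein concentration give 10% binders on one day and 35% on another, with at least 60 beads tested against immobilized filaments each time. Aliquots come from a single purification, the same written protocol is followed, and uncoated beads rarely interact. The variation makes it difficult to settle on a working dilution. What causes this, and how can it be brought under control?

The likeliest cause is variable loss of dilute protein to tubes and tips, since 10% versus 35% exceeds plausible counting noise. In order of priority:

1. Prevent adsorption by making fresh dilutions in low-binding tubes with about 0.1 mg/mL BSA. For passive coating, keep BSA low and fixed because it competes for the beads.
2. Control bead concentration, since washing losses change the protein per bead. Prepare one large batch, sonicate before coating, and check turbidity.
3. Preserve activity with single-use aliquots and a fixed time from thaw to assay.
4. Count only beads that bind repeatedly within a fixed time as binders. One-off events may be loosely adsorbed protein pulling off, which uncoated beads can't reveal. If you couple through a ligand, test ligand-free beads incubated with your protein.

To locate the problem, coat three preparations from one aliquot and test them together. Disagreement implicates handling, while agreement points to aliquots or each day's filaments and buffers. If variation persists, coat three twofold dilutions daily and use whichever gives 10 to 30% binders, staying near 10% for single-molecule work.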